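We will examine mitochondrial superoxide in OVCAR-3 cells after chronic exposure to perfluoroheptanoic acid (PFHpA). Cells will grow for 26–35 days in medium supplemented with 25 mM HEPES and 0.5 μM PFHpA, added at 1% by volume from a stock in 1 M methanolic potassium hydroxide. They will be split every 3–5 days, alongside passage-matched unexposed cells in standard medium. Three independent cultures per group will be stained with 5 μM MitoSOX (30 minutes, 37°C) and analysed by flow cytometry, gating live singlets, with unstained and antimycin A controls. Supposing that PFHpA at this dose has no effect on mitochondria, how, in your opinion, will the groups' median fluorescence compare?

Let's follow the stock into the flask. A 1% addition delivers our PFHpA along with 10 mM potassium hydroxide and roughly 250 mM methanol. Our controls receive neither.

Where does the hydroxide go? HEPES and bicarbonate absorb it, but fresh medium probably reaches roughly pH 8 or higher. Incubator carbon dioxide then converts the excess to bicarbonate, leaving perhaps a 0.1–0.2 unit rise. Some methanol evaporates, much remains, and a little can become formaldehyde. We repeat this at every feeding for a month, enough to plausibly alter metabolism and select tolerant cells.

Now we follow MitoSOX. It accumulates according to membrane potential, becomes oxidized, and fluoresces on binding nucleic acids. Our median therefore reflects mitochondrial mass and potential as well as superoxide. Washing removes the vehicle but leaves those adaptations, and live gating retains the adapted survivors. Neither unstained nor antimycin controls correct this.

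So we should expect the medians to differ even with inert PFHpA, most plausibly with the exposed group higher, although direction and size need measuring. We need passage-matched cultures given 1% of the same methanolic hydroxide throughout, which should match the PFHpA group. Better still, we can use a neutral, much more dilute vehicle in both.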